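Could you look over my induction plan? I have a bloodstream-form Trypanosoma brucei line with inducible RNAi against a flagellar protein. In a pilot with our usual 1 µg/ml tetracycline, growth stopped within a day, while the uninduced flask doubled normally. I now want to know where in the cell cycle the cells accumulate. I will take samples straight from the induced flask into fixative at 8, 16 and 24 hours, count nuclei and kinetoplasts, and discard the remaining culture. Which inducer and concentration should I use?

Stay with 1 µg/ml tetracycline. It already gives the phenotype, and you need strong knockdown right up to fixation.

The dose becomes delicate when living cells must recover after the inducer is removed. A routine dose can be hundreds of times what arrest requires, so traces left after washing could keep RNAi running. For that kind of work, you would titrate doxycycline around 300 pg/ml and take the lowest fully arresting concentration. So little doxycycline can wash out well enough for recovery, and limited evidence suggests it is more consistent than low-dose tetracycline. Your cells go directly into fixative, however, so finding the minimum would gain you nothing.

Split a log-phase culture into two flasks, using medium with tetracycline-free serum and your selection drugs. Induce one and give the other the same volume of solvent. At each time point, count both cultures, fix samples for DAPI staining, and collect RNA to confirm knockdown. Score nuclei and kinetoplasts on coded slides, then repeat with independent inductions.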